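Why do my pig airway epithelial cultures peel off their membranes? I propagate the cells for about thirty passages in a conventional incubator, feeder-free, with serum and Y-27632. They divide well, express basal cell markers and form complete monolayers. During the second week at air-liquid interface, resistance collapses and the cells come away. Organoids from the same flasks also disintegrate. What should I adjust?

Most people would first adjust the differentiation conditions, since that is when the damage shows. Unfortunately, neither reducing oxygen nor supplying Y-27632 at that stage rescues cells like yours. The likely cause is their long expansion at 21% O₂, which leaves growth and markers intact while undermining their ability to survive differentiation. Air seems natural for airway cells, but you are propagating basal cells, whose niche may contain less oxygen. The actual mechanism is unknown.

Make a new isolation and keep it at 2% O₂, 5% CO₂ and balance nitrogen from the first day, with serum and 10 µM Y-27632. Switch to ambient oxygen only when you differentiate, and leave the inhibitor in, as it helps old cultures maintain an unbroken barrier.

Support for this is still thin and concerns pig cells from below the trachea. Tracheal, human or feeder-supported cultures need their own comparison. To check yours, divide one isolate between the two expansion atmospheres and track late-passage inserts for at least three weeks, looking at attachment, resistance, cilia and mucins.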